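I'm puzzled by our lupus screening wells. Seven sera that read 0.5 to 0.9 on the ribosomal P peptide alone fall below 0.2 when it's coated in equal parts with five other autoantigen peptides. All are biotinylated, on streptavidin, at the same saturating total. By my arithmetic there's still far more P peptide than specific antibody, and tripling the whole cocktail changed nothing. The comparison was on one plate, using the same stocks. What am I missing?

You're most likely missing surface density. P now occupies about a sixth of the streptavidin sites, and tripling the cocktail leaves that share unchanged. Even with peptide in excess, modest-affinity antibodies probably wash off because few neighboring copies are close enough for both arms to bind. Some mixtures lose much more than others, and some lose nothing, so check yours.

P may also get less than its sixth if other peptides load faster or a stock contains free biotin. Less likely, a neighbor masks it, particularly a basic peptide, since P is acidic.

To distinguish these, coat P at 100, 50, 33 and 17 percent, keeping the molar total constant with an irrelevant biotinylated peptide of similar length. Alongside, run the cocktail and P mixed 1:5 with each partner, using three affected sera and a negative. If 17 percent matches the cocktail, dilution explains it. If one partner suppresses much more, check its concentration, repurify it or coat it separately.

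I'd give P its own well, which fixes all of these. If you need a single well, use the lowest P share that recovers all seven sera, then reset the cutoff with your negatives and confirm that all seven still clear it. Check weak positives for the other five peptides against separate wells too, since they may be suffering the same loss, and raising P's share lowers theirs.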